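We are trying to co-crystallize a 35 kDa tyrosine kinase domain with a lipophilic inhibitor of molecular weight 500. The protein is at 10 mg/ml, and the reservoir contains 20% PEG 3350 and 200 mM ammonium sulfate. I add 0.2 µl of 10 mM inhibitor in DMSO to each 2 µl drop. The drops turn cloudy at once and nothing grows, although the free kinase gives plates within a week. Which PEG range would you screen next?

Keep your reservoir for now and change the inhibitor's solvent. DMSO loses most of its dissolving power in the drop, where you have about 0.9 mM of a lipophilic compound in salty water. The resulting precipitate can prevent crystal growth.

Mix 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. Use 200 µl of this per milligram of dry inhibitor to get 10 mM, and add 0.2 µl to 1 µl kinase plus 1 µl reservoir. Cremophor probably helps by forming micelles that carry the inhibitor.

Support for this mixture is anecdotal, so run it next to DMSO, giving each a protein-free and an inhibitor-free control. If the protein-free drop clouds, suspect insoluble inhibitor. If the inhibitor-free drop clouds, suspect that the kinase tolerates the solvent or reservoir poorly.

Lower the dose only after trying this, because your nominal excess is about sevenfold and reducing it may cost occupancy. Should plates appear, verify binding with an omit map.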